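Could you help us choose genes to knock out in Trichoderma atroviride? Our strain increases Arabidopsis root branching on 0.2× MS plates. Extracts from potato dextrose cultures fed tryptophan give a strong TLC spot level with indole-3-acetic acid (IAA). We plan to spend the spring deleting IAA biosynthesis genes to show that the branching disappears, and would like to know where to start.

Such spots arise when well-fed mycelium releases IAA, or another metabolite that migrates with it. In dilute MS, the same strain may yield no detectable auxin and still branch roots. Before choosing genes, grow it in broth and your liquid plate medium, each with and without 10 mM tryptophan. Require a spot matching IAA in position and colour that strengthens with tryptophan, plus extract activity in DR5::GUS seedlings. If only broth qualifies, postpone the deletions and look for trace or root-induced IAA in co-cultures by mass spectrometry.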